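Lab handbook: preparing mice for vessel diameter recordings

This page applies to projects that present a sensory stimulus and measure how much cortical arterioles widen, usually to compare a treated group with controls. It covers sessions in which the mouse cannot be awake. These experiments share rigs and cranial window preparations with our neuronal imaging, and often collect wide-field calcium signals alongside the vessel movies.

Use about 1% isoflurane and no chlorprothixene.

1. Skip chlorprothixene even as premedication, because it can virtually stop evoked dilation and hide group differences.
2. Hold all groups at the same dose after brief induction, because 1% retains or boosts dilation, while levels over about 1.5% reportedly reduce it.
3. Time the peak from anaesthetised pilots, because it arrives late.
4. Confirm that control dilation clearly exceeds no-stimulus fluctuations, because normal wide-field calcium cannot vouch for vessels. The evidence is narrow and other labs' experience is mixed, so always run this check.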